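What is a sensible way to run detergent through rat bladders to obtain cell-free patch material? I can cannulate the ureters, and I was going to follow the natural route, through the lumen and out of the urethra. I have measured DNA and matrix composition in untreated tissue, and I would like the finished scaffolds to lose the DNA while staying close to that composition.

Remove the apex and let the perfusate drain freely from the cut. The natural route makes the organ fill, which thins its wall and can cost half or more of its collagen and glycosaminoglycans. It also cleans less well, leaving two to three times the DNA.

Hold the bladders at −80°C for 24 hours or longer and thaw them at room temperature. After opening the apex, connect both ureters using 26-gauge needles. At 3 ml/min, give 1% Triton X-100 for 6 hours, wash with deionized water for 1 hour, give 1% SDS for 2 hours, and wash again for 24 hours. Treat any swelling as a signal to clear or enlarge the outlet.

The evidence is modest and covers a single flow rate, so repeat your baseline assays on the first scaffolds, adding DAPI and wall thickness. Judge DNA against 50 ng/mg of dry tissue, and check extract cytotoxicity before seeding. If you later need a closed organ, validate another way to drain it freely.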